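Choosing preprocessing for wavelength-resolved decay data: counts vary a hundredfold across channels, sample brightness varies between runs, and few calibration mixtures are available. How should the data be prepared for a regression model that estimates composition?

I'd subtract background, bin, and then normalise according to whether spectra or lifetimes best separate your components.

Start by aligning the decays to the instrument response and dropping channels that contain only background. Bin to roughly 8 to 16 spectral bands and 10 to 20 time gates, narrow early and wider later, aiming for at least 20 counts per bin.

If spectra differ clearly or lifetimes are similar, use one total for the whole wavelength-by-time array, which removes brightness while preserving spectral shape. Then divide each feature by the square root of its training-set mean. This roughly equalises Poisson noise, whereas scaling to unit variance inflates the weak channels. Square-rooting the counts is a good alternative for a neural network, but it breaks linear mixing.

With few mixtures, use partial least squares or ridge regression. If you have pure standards, generate training mixtures from them with Poisson noise and small timing shifts, and save the real ones for correction and testing. A direct Poisson fit of those standards to the raw counts is often better still when all components are known and the standards match the samples. For unstable spectra, phasor coordinates from a few bands are a compact alternative.

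With similar spectra but distinct lifetimes, a model trained on summed standards can rely on small spectral differences that real mixtures don't reproduce. There, try scaling each channel's decay to its own peak after summing, dropping dim channels whose noise this would amplify. It may not always win, so compare both normalisations on real mixtures, since synthetic tests hide this bias.

Validate by leaving out whole mixtures or days, recalculating the scaling within each fold. Remember that normalised data naturally give photon fractions, so unless you trained on concentration labels, convert to mole fractions using each dye's measured brightness.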